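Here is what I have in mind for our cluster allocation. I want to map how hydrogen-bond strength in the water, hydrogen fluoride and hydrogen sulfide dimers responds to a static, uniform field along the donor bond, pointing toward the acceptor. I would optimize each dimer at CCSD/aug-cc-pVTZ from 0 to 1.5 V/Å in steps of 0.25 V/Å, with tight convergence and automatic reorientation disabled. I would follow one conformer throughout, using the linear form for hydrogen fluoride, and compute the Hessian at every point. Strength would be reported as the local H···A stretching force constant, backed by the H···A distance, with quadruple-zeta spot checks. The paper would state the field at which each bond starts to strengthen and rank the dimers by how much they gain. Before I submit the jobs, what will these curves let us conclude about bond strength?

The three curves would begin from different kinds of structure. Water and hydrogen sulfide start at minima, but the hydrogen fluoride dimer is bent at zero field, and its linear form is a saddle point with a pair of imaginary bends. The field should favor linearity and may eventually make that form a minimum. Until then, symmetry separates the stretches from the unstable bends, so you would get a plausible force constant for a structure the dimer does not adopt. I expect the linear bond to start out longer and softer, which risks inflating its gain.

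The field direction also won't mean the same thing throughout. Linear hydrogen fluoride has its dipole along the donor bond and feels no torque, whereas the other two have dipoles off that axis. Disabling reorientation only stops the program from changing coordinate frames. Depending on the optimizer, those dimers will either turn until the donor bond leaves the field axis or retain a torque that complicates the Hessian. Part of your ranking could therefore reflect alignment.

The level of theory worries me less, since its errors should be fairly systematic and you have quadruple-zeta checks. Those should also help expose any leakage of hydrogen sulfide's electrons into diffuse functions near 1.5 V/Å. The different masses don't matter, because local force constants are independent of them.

Would even an exact force constant measure strength, though? It gives the curvature at the bottom of the well, and the distance gives the position of that minimum. Neither gives the depth, which also depends on how much the field stabilizes the separated molecules. These three monomers differ in dipole, polarizability and how far they turn on release, so binding could change while the contact barely responds, or the reverse. Your curves would describe local stiffness and geometry, and an onset or ranking of strength drawn from them risks being wrong.

I would add an optimization of each monomer at every field, with its dipole aligned, and report strength as the two monomer energies minus the dimer energy. Those jobs are cheap beside your Hessians. Zero-field monomers would not do, because their own stabilization by the field would be counted as binding. Read the onsets and ranking from these energies, with the donor stretching red shift as support. Hold the donor bond along the field throughout, and state that hydrogen fluoride's gain is measured from its linear form.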